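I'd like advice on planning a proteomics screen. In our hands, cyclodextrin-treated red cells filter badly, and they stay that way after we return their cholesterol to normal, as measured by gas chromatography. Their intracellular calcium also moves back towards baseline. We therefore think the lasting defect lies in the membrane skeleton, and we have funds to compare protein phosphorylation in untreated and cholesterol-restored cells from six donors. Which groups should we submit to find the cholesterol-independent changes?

Your "cholesterol-restored" group is defined by chromatography, yet the whole screen assumes that its cholesterol is normal in every respect. Red cells can recover their full content, and some calcium control, while cholesterol-enriched rim domains remain lost and filtration stays poor. You could end up labelling consequences of altered cholesterol organization as cholesterol-independent.

Plan on untreated, depleted and add-back groups from every donor, and qualify them before spending the money.

Work with fresh blood, since storing it cold removes domains, and confirm in washed-cell extracts that add-back reaches baseline without exceeding it. Make up the non-lytic cholesterol reporter mCherry-D4 with 1 mg/mL albumin, pelleting aggregates for 10 minutes at 20,000 g. Expose live cells in suspension to 0.55 µM at 20 °C for 25 minutes. Wash them gently, give them four minutes on poly-L-lysine, swap the medium, and start confocal imaging after four further minutes. Treat every group identically. On parallel attached cells, use 0.75 µM BODIPY-sphingomyelin for 15 minutes to show the central population.

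The decision rests on domains per cell face, scored as rim or centre, and on rim domains as a fraction of the total. Summed fluorescence would miss the defect. Confirm the pattern in unspread cells on uncoated surfaces. As there is no accepted cutoff, set margins beforehand from your untreated replicates.

If content, counts and rim fraction all recover while filtration stays poor, your screen is much better justified. If only content and central domains recover, either try other loading conditions and image again, or redefine the screen as comparing equal cholesterol content with different organization. That second option requires normal haemolysis, volume and shape, and its hits cannot be called cholesterol-independent.

Keep your claims modest. The supporting evidence is slim and comes from one regimen at room temperature, domains are scarcer at 37 °C, the reporter might shift them, and their mechanical role remains unproven.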